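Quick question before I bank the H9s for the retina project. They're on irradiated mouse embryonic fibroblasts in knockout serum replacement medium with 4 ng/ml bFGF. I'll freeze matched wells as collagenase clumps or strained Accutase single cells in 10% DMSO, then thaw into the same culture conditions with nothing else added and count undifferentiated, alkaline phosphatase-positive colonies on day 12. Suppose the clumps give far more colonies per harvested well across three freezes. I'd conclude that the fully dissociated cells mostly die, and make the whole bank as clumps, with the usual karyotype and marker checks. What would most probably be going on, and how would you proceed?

Human embryonic stem cells depend on contact with their neighbours. Full dissociation disrupts E-cadherin adhesion and triggers ROCK-driven contraction and apoptosis, and your thaw medium contains nothing to block that. Clumps suffer freezing damage too, but their survivors keep their contacts, so a large advantage is what I'd expect.

Could the handling produce that result another way? The strainer removes undigested aggregates, so it lowers the input and takes out the pieces most likely to survive. After a thorough Accutase digestion, though, the number of cells lost should be modest. Collagenase clumps carry over feeders and matrix, but irradiated fibroblasts cannot expand, and both preparations land on feeders anyway. Accutase can trim surface proteins and hinder attachment, which is part of the cost of dissociation. DMSO can encourage differentiation, but both arms get the same brief exposure.

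As for the readout, one clump contains many cells yet usually gives one colony, so counting colonies per harvested well would favour single cells if they survived well. Twelve days should also be enough for most single founders to become visible. The count cannot separate death caused by dissociation from death caused by freezing, but it does measure the recovery you need from a bank.

I'm fairly confident your reading would be right, with most single cells dying around thawing and replating. Go ahead and bank as clumps, with the karyotype and marker checks you planned.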